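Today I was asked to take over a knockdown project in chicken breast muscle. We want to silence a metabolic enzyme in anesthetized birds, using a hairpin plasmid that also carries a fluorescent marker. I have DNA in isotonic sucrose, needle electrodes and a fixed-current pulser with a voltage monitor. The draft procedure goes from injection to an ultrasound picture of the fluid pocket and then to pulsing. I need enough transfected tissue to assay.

What is the sucrose doing for me? It conducts poorly, so by V = I/G the pulser must apply more voltage, giving a stronger field. But that pocket sits in salty, perfused tissue. Seeing fluid on ultrasound would not tell me that it still conducts poorly. In mouse muscle the advantage lasts only a few minutes, which is about as long as I would spend scanning.

So the picture moves to the end. I'll first measure conductance in the uninjected muscle with my actual settings, and have the pulser armed and able to reach twice that voltage. With the electrodes fixed to the needle, I can inject, center and fire without a pause. I'll write down the elapsed seconds and hold them steady from bird to bird.

Dividing baseline conductance by I/V during the pulse gives my approximate gain. Anything not above one sends me looking for slowness, a leak or misplaced electrodes.

I am extrapolating from slim evidence in another species. A pilot with zero-, one- and five-minute waits in separate muscles, reading conductance and fluorescence, will show how fast chickens recover.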